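## Turtle cells transduce poorly at their growth temperature

Loggerhead sea turtle fibroblasts are grown at 26 °C, but a VSV-G-pseudotyped retroviral vector delivers genes to them markedly better at 37 °C, reaching roughly a third of the cells. Infecting at the growth temperature seems the natural way to avoid heat stress, but it sacrifices efficiency and can make a working vector look ineffective. Choose the infection temperature separately from the growth temperature.

One untested explanation is that vector enzymes such as integrase need mammalian temperatures. Warmth could instead speed the cells' uptake of the vector. Overnight warming works either way.

## Warm the cells for the infection only

For loggerhead fibroblasts, apply the replication-defective vector at 37 °C for 12–20 hours, working at biosafety level 2. Then replace the medium and return the cells to 26 °C. You do not need to compare temperatures first.

Enough cells survive to establish long-lived lines when the vectors carry growth-promoting genes. Those genes could mask heat-induced arrest, so do not assume that warming is harmless. Include warmed and unwarmed vector-free wells to judge recovery.

## Compare temperatures in other cool-grown cells

For other species or cell types, apply one batch and dose of fluorescent reporter vector for 16 hours at the growth temperature, 30 °C and 37 °C, in triplicate, with vector-free controls. After a week back at the growth temperature, count live fluorescent cells.

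If warming yields more and they resume dividing, use the best temperature. If cool infection works at least as well, stay cool. Poor delivery everywhere is inconclusive, so check vector titre and cell division. This shows whether warming helps, but not why.

## Where warming applies and when to stay cool

The benefit is established for loggerhead skin fibroblasts with a VSV-G retroviral vector. A VSV-G lentiviral vector also works in loggerhead-derived lines overnight at 37 °C, although that does not show an advantage over cooler infection. Do not assume that other species tolerate this warming, or that turtle cells tolerate continuous culture at 37 °C.

Keep mammalian fibroblasts at their usual 37 °C, and infect cells known to die in the warmth, such as salmonid lines, within their growth range. If the growth temperature already gives enough transduced cells, stay there. Otherwise, infect loggerhead fibroblasts at 37 °C for 12–20 hours and grow them at 26 °C.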